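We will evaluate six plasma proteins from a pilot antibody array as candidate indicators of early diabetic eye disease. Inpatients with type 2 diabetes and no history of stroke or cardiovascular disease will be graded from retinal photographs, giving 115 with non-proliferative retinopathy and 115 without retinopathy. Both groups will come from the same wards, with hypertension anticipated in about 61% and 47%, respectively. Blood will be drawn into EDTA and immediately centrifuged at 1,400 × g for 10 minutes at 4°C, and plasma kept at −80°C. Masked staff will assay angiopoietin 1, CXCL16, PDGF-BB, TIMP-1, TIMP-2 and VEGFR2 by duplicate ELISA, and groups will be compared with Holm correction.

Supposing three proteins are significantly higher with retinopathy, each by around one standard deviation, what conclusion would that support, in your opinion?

Let's start with hypertension, which could itself shift these proteins. Our groups differ by 14 percentage points, so even if hypertension raised a protein by a full standard deviation, it would separate the means by only 0.14. To explain our result it would need an effect of roughly seven standard deviations, which is implausible.

Next we look at the tube. A single cold spin leaves some platelets, which can release angiopoietin 1, PDGF-BB and TIMP-1 on chilling or freezing. That may substantially inflate concentrations, but with identical handling it mainly adds background and scatter. To create our gap, the platelet contribution would itself have to differ between groups by at least a standard deviation, and nothing about these patients from the same wards suggests so large a difference.

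With 115 per group, our standard error is about 0.13 standard deviations, so the differences comfortably survive Holm correction. We can conclude that the three proteins, as measured in this plasma preparation, are associated with non-proliferative retinopathy and are credible candidate indicators. Each would give an ROC area of roughly 0.76, meaning moderate discrimination. Their cellular source, any causal role and their ability to predict future disease remain separate questions.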